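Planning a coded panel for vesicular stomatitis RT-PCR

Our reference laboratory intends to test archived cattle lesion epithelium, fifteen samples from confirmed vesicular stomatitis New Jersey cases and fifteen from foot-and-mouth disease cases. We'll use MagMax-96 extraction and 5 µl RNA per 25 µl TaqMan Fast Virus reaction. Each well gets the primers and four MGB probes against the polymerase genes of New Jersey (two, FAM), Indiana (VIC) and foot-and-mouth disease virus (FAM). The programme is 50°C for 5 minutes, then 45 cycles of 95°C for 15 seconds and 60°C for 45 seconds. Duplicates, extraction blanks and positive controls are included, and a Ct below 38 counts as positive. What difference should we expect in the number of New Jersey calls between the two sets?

Let's start with what this chemistry was built for: reasonably intact viral RNA extracted from clinical material. Lesion epithelium is usually rich in either virus, and short amplicons tolerate moderate damage in storage. Archiving might cost us a few cycles, but it would take severe degradation to push a strong sample past 38.

Could all those oligonucleotides react with cattle nucleic acid or the wrong virus over 45 cycles? We would need both amplification and cleavage of a matching probe. MGB probes discriminate well, so that should give at most an occasional late signal.

But reading a multiplex also relies on each target having a distinguishable label, so let's write out the channels. Indiana goes to VIC, New Jersey goes to FAM, and foot-and-mouth disease virus also goes to FAM. With everything in one well, a perfectly specific foot-and-mouth reaction gives the same signal as New Jersey. That would go unnoticed in material free of foot-and-mouth disease, but half our panel contains it. Neither Ct nor duplicates can separate the two, and our blanks and positive controls will pass.

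We should therefore expect essentially no difference. If FAM positivity is called New Jersey, we'll get about fifteen calls in each set, with those in the foot-and-mouth set all wrong. Before running the panel, we should move the foot-and-mouth probe to a third dye our instrument resolves, or into a separate well. Then we'd expect about fifteen New Jersey calls versus none.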